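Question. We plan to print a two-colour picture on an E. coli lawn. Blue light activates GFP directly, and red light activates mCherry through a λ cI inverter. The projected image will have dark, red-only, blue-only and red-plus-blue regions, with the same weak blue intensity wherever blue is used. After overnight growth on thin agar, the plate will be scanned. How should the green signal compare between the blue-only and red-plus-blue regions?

Model answer. The regions differ in more than their visible products, because one channel passes through an inverting stage. Such a stage is busiest making repressor where its colour is absent. Counting only the reporters therefore misses a protein that may affect the rest of the cell.

Expected cI is high in the dark and blue-only regions, and low in both regions receiving red. A ribosome budget based on reporters predicts that green will be strongest under blue alone. The repressor pattern points the other way, and an artist who boosted blue in the overlaps to offset burden could worsen the imbalance.

The provisional expectation is that green will be weaker in the blue-only regions. A cI inverter can suppress a second circuit that has no designed cI target, and does so when its own output is off. This direction is an empirical finding with an unknown mechanism. The evidence is limited, and gives no size for the effect on agar.

Before printing, project a test chart crossing several red and blue intensities, including zero. At each blue level that gives expression, divide background-corrected green signal per unit biomass with red by that without. Values above one suggest repressor-associated suppression, and values below one suggest burden. Print the same chart on a strain whose red sensor lacks the inverter. If green no longer follows red there, the inverter is implicated.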